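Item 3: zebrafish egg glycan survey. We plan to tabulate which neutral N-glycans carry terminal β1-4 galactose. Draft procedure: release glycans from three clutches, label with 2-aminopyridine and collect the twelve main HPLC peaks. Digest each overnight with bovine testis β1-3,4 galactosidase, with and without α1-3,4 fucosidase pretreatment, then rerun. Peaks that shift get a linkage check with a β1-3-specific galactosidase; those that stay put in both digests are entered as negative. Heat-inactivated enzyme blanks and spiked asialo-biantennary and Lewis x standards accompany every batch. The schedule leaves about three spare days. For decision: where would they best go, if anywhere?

The negative column rests on the least evidence here. A peak that shifts gets a second enzyme, whereas one that stays put is declared free of terminal β1-4 galactose simply because nothing was removed. That holds only if the enzyme can reach such galactose in every setting these eggs present.

Dead enzyme or an inhibitory sample would be exposed by the spiked biantennary standard. The familiar obstruction, fucose beside the galactose in Lewis x, is covered by the pretreatment and its own standard. Overnight digestion makes modest slowness unimportant, and three clutches are reasonable for a survey. I see little gain in repeating any of that.

Both standards, however, present galactose on an ordinary antennary GlcNAc. Fish egg glycans can be built quite differently, with galactose attached to another galactose or crowded at a branch, and some animals put it on core fucose. I cannot say that any of these twelve peaks will resist digestion, but the standards do not establish that such structures would be cleaved, and an α1-3,4 fucosidase would not relieve most of those obstructions. A resistant glycan would give the same false negative in all three clutches with every control looking perfect.

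More digestion would leave that ambiguity, while a mass measurement is independent of enzyme access. The fractions are already purified and carry a label suitable for mass spectrometry. Many stationary peaks may prove to be oligomannose, which composition and retention together should settle quickly.

I would spend the three days on mass spectra, with fragmentation, of the peaks that stay put in both digests. Those matching oligomannose structures, or having no hexose beyond the core mannoses, go in as negative. Any with unexplained terminal hexose go in as unresolved, pending linkage analysis, since mass alone will not identify β1-4 galactose. In reading the existing runs, I would also compare each double digest with its fucosidase-treated, inactive-galactosidase blank, so that fucose loss is not scored as galactose loss.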